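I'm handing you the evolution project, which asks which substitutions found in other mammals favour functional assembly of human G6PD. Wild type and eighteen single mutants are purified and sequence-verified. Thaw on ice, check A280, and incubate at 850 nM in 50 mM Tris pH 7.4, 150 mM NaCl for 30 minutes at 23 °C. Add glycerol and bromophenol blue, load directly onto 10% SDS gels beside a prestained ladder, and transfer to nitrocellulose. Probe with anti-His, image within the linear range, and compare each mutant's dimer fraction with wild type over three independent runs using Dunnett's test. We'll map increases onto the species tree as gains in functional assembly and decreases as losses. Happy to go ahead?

I'm tracing what has to happen for a molecule to end up in the dimer band. Sequence verification and A280 deal reasonably with identity and input, and the incubation is mild. Anti-His detection should be largely indifferent to the substitutions, and imaging in the linear range avoids saturation. Monomers and dimers may transfer unequally, but that bias should be broadly shared across variants.

The gel troubles me more. G6PD forms its active dimers and tetramers through noncovalent contacts, which SDS generally disrupts. Skipping heat and leaving SDS out of the loading mix doesn't preserve native conditions, because the protein meets the detergent during electrophoresis. A well-assembled enzyme could therefore run entirely as monomer. Whatever remains at dimer size would be material that resists SDS or is covalently linked, and with no reducing agent, G6PD's cysteines could form disulfides between chains during storage or incubation.

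That could even reverse the interpretation. A destabilising substitution might expose cysteines, produce more linked dimer and be scored as a gain. The band could be sharp, reproducible over three runs and significant by Dunnett's test. Comparing with wild type wouldn't rescue it, since oxidation and detergent resistance can themselves vary by mutation. SDS resistance might sometimes track interface strength, but nothing here establishes that, or shows that the dimers can catalyse anything.

I wouldn't go ahead with this readout, and I'm quite confident it risks putting false gains and losses on the tree. I'd make two changes. First, replace the blot with a solution measurement, such as calibrated size-exclusion chromatography, at matched protein concentration with defined NADP+ and reducing conditions, counting tetramers as well as dimers so that further assembly isn't scored as loss. Second, measure specific activity under closely matched conditions. I'd map a substitution as changing functional assembly only where those two measurements support each other.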